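Staining the muscle around a mouse's prostate glands is meant to reveal where cancer has broken out. But in tumours driven by the MYC gene, that sheath disappears before the cells invade. Score every bare gland as invasive, and you count lesions that have gone only partway.

Now take a blot meant to assess a mitochondrial respiratory complex through one subunit. In cells with defective mitochondrial ribosomes, that band can stay normal, possibly because the subunit is long-lived, while the complex's activity falls. Both methods verify one requirement and give credit for all of them.

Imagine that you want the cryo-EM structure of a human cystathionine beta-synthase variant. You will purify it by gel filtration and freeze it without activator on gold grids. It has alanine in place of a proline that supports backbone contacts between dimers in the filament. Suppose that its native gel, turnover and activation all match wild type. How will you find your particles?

Notice that everything you know concerns something short of the assembly you hope to see. When further steps remain, such evidence can flatter you. Your oligomer band is the bare gland, a process that has at least begun. Your activity is the surviving subunit, because a dimer works and responds to activator by itself. Infer filaments from those, and your tracing software may pass over the main population.

What the analogies can't tell you is that this enzyme, altered at its interface, can pass those assays and still be nearly all dimers on a grid. Perhaps weakened contacts break during dilution or freezing; that is untested. So give more weight to where the residue sits, and to whether the variant melts below wild type. Start with single-particle blob picking, boxed at 1.5–2 times the dimer's length, plus a larger pick for tetramers. Leave helical symmetry off, and trace filaments only once you have seen some.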